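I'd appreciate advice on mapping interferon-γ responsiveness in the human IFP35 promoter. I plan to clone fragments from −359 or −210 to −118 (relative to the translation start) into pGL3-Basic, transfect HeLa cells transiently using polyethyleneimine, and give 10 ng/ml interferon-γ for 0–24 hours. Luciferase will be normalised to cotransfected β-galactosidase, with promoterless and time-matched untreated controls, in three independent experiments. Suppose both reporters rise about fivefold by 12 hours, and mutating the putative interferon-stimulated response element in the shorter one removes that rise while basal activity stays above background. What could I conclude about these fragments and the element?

I'll begin with what the comparisons isolate. Both fragments give about fivefold induction, so removing −359 to −211 costs little responsiveness. The mutation then removes induction while leaving measurable basal activity, which argues against simply having destroyed the promoter.

I wonder whether a short fragment on a plasmid could mislead, since it lacks native chromatin and distant elements. That could change the timing or size of the response relative to endogenous IFP35, and luciferase accumulation adds its own lag. But the question concerns what these fragments can do, and all are compared in the same setting. Even several hours' difference from the native gene wouldn't explain why mutating one element abolishes induction.

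Could interferon-γ instead lower β-galactosidase or stimulate the vector backbone, inflating the ratio? That would have to produce a fivefold change while sparing the nearly identical mutant construct. The flat mutant response makes this very unlikely, and the promoterless and time-matched controls check it further.

I would conclude that both fragments are interferon-γ responsive in HeLa cells, that −210 to −118 is sufficient for the response, and that the upstream sequence to −359 adds no evident inducibility under these conditions. The putative interferon-stimulated response element is required for induction of the shorter reporter, while some basal transcription persists without it. Identifying the bound factor, plausibly IRF-1, or showing the same requirement at the native locus would be separate experiments, and this mapping conclusion stands without them.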